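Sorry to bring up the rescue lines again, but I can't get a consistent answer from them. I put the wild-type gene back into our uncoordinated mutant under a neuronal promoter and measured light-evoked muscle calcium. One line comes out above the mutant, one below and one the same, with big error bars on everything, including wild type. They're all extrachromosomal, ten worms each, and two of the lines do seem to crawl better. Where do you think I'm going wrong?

My best bet is that you have mosaic rescue and too few worms to see it. With wild type that variable, one line above, one below and one level is just what noise would give, so you haven't shown that the lines differ. The better crawling is encouraging. I'd work through these in order.

1. The assay is too noisy. Check that wild type and mutant separate clearly on their own, since otherwise you can't measure rescue. Use day 1 adults, the same fresh retinal plates, the same muscle region and an immobilisation method such as polystyrene beads. Average three to five responses per worm, and aim for 25 to 30 worms per group over three days, with genotypes interleaved and coded.

2. The arrays are mosaic. A pharyngeal marker doesn't tell you that the motor neurons kept the array, so ideally tag the rescue construct with a spectrally separate fluorophore and select on ventral cord expression before imaging. Compare each line with its own array-negative siblings.

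3. The peak is missing the defect. Long pulses can bring mutants up to the wild-type peak. Try 10 to 100 ms, choose a half-maximal response, and measure rise rate as well. If your gene affects vesicle loading, priming or recycling, the mutant may peak normally or even higher but fade sooner. In that case, hold the light on for about 30 seconds and divide each trace by its own peak. If the late signal separates mutant from wild type, score rescue on that.

4. The dose or promoter is wrong. Too much of a synaptic protein can impair release, so if one line stays worse than its siblings, reinject at 1 to 5 ng/µl. If all rescue only partly, try the gene's own promoter, as it may also be needed in muscle.

The quickest way to sort this out is a blind thrashing assay, with about 20 array-positive and 20 array-negative siblings per line. If thrashing is rescued, the construct works and your effort belongs on the imaging. If it isn't, look at expression first. Take the best two lines forward, report all three, and if they remain erratic, make a single-copy insertion, which removes both mosaicism and copy-number variation.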